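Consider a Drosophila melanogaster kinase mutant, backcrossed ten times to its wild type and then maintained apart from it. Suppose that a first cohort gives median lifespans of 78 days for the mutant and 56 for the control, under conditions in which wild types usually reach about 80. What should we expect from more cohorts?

Write each lifespan as its healthy value minus the days lost to infection. Subtracting gives:

observed gap = genetic gap + control's loss − mutant's loss.

Separate stocks need not share microbes, so the losses need not cancel. Backcrossing matches genes and repetition reduces noise, but neither removes these terms. Expect the gap to recur even if the gene does nothing.

Screen aged flies of both stocks by RT-qPCR for Nora virus, the likely agent. Embryo bleaching removes the loss in positive stocks, and is the first thing to try for a negative control this short-lived. Therefore bleach both and compare again before crediting the gene.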